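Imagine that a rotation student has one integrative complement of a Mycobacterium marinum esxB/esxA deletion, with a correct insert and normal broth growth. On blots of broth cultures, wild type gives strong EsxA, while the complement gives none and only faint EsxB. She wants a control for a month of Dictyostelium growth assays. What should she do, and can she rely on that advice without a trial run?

**Does the blot predict mutant-like growth?**

No. Such clones can grow about like wild type in amoebae despite undetectable EsxA.

**Which advice holds without a trial?**

She can keep the clone and report expression separately from rescue straight away. She cannot assume this clone rescues, because how often such clones do is unknown.

**What decides whether she uses it?**

She should infect amoebae with complement, wild type and deletion parent in parallel, at similar loads. If it reproducibly surpasses the parent and approaches wild type, she should use it.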